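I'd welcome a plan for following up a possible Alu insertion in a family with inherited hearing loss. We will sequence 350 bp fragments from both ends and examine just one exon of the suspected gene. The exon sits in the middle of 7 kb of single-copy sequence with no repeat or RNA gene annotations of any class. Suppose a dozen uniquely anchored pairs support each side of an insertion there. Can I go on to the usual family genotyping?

Yes. False human Alu calls are a concern near 7SL RNA annotations, based on unmatched PCR testing, and within about a fragment length of reference Alus, based on inspection of read-pair alignments. Your exon has roughly ten fragment lengths of unique, unannotated sequence on each side. There is no nearby Alu or 7SL copy to supply misleading reads, and no multicopy locus to cause mismapping. Read the support at both breakpoints as ordinary evidence of an insertion. Design flanking primers, genotype the relatives, and see whether the longer allele tracks with hearing loss.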